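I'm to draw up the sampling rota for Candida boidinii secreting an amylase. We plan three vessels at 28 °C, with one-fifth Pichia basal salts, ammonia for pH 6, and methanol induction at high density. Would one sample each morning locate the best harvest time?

Before choosing times, I notice that we've cut back a mixture whose ingredients may have second jobs. Losing an incidental supply makes cells look incompetent. Mouse B cells briefly deprived of serum switch less to IgE antibodies, because serum also provides steroid hormones.

Our phosphoric acid has such a job: neutralizing it loads the medium with ammonium. We'll start near 70 mM instead of 350, and I could mistake an empty morning sample for weak expression.

Pichia in this medium can suddenly lose its entire product to proteolysis, probably from nitrogen starvation, despite ammonia control. For Candida that's only a suspicion. I'll add 5 g/L ammonium chloride before inoculation, leaving one pilot vessel without. I'll check ammonium and reducing gels every few hours, looking for a band that appears and vanishes, before fixing the rota.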